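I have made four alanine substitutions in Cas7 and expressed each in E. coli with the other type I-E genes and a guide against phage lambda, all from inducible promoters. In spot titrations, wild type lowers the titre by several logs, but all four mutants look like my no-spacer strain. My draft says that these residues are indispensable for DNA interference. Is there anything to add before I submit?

Test the mutants against a plasmid before keeping that sentence. Weak interference can give no phage protection, probably because plaques grow through repeated infections, yet still hinder plasmid establishment in a single cell. The large wild-type effect does not guarantee sensitivity to weak mutants.

Induce the mutants, wild type and no-spacer strain before making them competent. Electroporate separate aliquots with about 10 ng of a compatible empty vector, that vector carrying the protospacer and a functional PAM, or a matched seed escape mutant. Select for the incoming plasmid, and use at least three independent batches.

From colonies per microgram, calculate I = log10(empty / target) within each batch, then subtract the no-spacer value. Wild type should give about 2, and the escape plasmid should behave like empty vector throughout.

Any reproducible, target-specific drop beyond baseline scatter is activity. Write "no detectable interference" only if the confidence interval includes zero and excludes about 0.5, a provisional margin. Otherwise, repeat. The sensitivity advantage rests on limited evidence, so include a known weakened control.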